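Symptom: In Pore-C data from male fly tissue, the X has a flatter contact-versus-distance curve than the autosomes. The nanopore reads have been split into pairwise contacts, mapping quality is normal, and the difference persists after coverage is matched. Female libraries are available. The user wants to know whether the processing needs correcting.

Add a control for homolog pairing before changing the pipeline. Pore-C records proximity just as Hi-C does, and the male X folds without the partner that each autosome has. It is probably more flexible as a result, which favours distant contacts. Neither downsampling nor keeping one female haplotype recreates that refolding.

Confirm the shift by fitting log median contact frequency against log distance over roughly 50–375 kb in both sexes and all replicates.

Next, simulate two self-avoiding, semiflexible chains of 10 kb beads labelled by state. Start them aligned, joining about 100% of active, 75% of Polycomb and 50% of other beads. Repeat the dynamics with the chains apart and unjoined, keeping states fixed. Score contacts within 160 nm across a few hundred trajectories and compare slopes.

If the measured flattening resembles the simulated change and extends to inactive chromatin, retain it as consistent with lost pairing. Higher activity may add to it. The flexibility explanation is inferred from one model, so test several stiffness values before quoting a pairing contribution.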